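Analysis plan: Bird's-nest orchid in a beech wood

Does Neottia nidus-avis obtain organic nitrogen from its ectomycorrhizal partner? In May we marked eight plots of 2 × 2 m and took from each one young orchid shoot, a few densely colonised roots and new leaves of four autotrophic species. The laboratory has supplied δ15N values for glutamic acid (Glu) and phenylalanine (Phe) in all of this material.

Our primary outcomes will be εGlu and εPhe, each defined as shoot δ15N minus the plot's autotroph mean. We will infer uptake if both are positive beyond reference variation and the shoot-minus-root offset is greater for Phe.

The Glu–Phe difference will not decide the question. Mycoheterotrophs roughly retain their fungus's Glu value but raise Phe by around 10–20‰, so that difference mimics an autotroph's.

Because this expected rise rests on little evidence and roots only approximate the fungus, we will recheck the offsets against pure fungal tissue if we can obtain it.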